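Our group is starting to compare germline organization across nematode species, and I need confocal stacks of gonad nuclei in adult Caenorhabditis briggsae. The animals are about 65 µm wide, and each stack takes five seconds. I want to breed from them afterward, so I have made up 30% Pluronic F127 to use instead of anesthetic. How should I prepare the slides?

Plan to flatten the animals to half their diameter or slightly less, because adults need friction against glass as well as gel. Adult C. elegans move roughly 120 µm per five seconds in gel alone, about 24 µm with 40 µm spacers, and only 1–2 µm with 30 µm spacers.

Uniform 30 µm polystyrene beads would give you a compression of 1 − 30/65 = 0.54, within the 0.5–0.6 target. Stir them into your F127 at 4°C. Put about ten worms in 10 µL of buffer, surround the drop with suspension, and coat a coverslip. Within two minutes, press it gel side down onto a single layer of beads, then let it set.

Applying this to C. briggsae is an extrapolation, and even C. elegans results differ among labs. Track a gonad landmark every five seconds in several animals. Shifts of tens of microns suggest too wide a gap.

Stay within ten minutes, which C. elegans tolerates well. Then lift the coverslip, dissolve the gel in buffer, and compare movement and broods with unmounted controls.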